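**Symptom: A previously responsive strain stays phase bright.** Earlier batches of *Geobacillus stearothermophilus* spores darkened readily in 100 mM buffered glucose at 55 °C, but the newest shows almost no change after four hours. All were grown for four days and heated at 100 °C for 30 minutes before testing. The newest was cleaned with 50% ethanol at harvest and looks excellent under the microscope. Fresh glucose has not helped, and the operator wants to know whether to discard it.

**Likely cause:** The batch received two activations. Each works separately, but heating after ethanol can push germination in sugar down to 5% or below. Extra rinses between them offer no protection.

**Remedy:** Take ethanol-cleaned stock that was never heated, wash it four times in water and assay it directly. Alternatively, prepare water-washed spores and use heat alone.

**Confirmation:** Support for this comes from one laboratory, so run the failed preparation alongside. A response with just one treatment implicates the combination. Check for colonies on rich agar before declaring the batch dead.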